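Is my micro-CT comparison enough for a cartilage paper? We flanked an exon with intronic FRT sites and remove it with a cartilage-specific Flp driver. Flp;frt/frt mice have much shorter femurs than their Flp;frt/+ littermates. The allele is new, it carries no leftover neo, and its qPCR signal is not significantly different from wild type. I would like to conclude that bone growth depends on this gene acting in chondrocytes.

**Best answer:** You first need to scan frt/frt mice that have no Flp, and stain their growth plates for the protein.

FRT sites pose the same risk as loxP sites. They are present throughout the body, and if they damage an intronic element, homozygotes can be nearly null without recombination. A recessive problem in the gut or pituitary could then shorten the femurs. Removing neo doesn't exclude that, and qPCR cannot tell you whether protein gets made.

Compare age-matched frt/+ and frt/frt animals, each with and without Flp. Put an RNA probe and a paralog-specific antibody on neighboring sections. If Flp-negative homozygotes keep the RNA but lack protein, suspect the allele. Null-like defects in other organs, or well under a quarter homozygotes from a Flp-free intercross, would strengthen that suspicion.

If those mice prove normal, your conclusion holds for whichever lineage a Flp reporter labels. If they are somewhat short, claim only the further shortening and disclose the hypomorph. If they are just as short, you will need a better allele or cartilage-specific rescue to locate the requirement.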